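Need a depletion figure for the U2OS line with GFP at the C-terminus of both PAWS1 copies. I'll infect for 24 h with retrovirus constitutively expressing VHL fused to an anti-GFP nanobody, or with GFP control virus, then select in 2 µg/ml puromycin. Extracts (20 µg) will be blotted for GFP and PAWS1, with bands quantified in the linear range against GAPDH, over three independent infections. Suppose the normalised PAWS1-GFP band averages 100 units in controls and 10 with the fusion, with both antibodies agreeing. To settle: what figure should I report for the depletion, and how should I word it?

Report about 90% depletion, meaning that roughly 10% of the control level remains. Suitable wording is: "Expression of the VHL–anti-GFP nanobody fusion reduced steady-state PAWS1-GFP by approximately 90% relative to GFP-virus controls in puromycin-selected U2OS cells (immunoblot normalised to GAPDH; mean of three independent infections)." Add the standard deviation and the time from infection to harvest.

The calculation is (100 − 10)/100. For the spread, express each fusion sample as a percentage of its matched control and show all three values. Use one antibody for the headline number and cite the other as confirmation, since two blots of the same extract are not independent replicates.

Could the band disappear just because the GFP tag is clipped off or masked, leaving PAWS1 intact? Masking is implausible because the nanobody comes off during denaturation. Clipping would leave a band near native size on the PAWS1 blot, and the two antibodies agree on the loss. Both copies are tagged, so there is no untagged pool escaping the degrader, and the figure can stand for the cells' full-length PAWS1. Free GFP from the control virus runs near 27 kDa, far from the band being measured.

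Selection removes uninfected cells, and quantification in the linear range supports a tenfold difference. The number is an average over the selected population, and "approximately 90%" states it with the precision a blot warrants.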